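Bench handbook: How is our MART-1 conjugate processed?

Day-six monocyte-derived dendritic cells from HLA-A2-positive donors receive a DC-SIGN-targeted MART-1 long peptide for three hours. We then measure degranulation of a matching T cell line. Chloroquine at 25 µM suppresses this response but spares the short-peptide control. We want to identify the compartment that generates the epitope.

Degranulation arises when processed peptide reaches the surface on HLA-A2, so losing either weakens it. Chloroquine can lower HLA-A2, which plentiful control peptide may conceal. The evidence is slim, so check directly.

1. Stain HLA-A2 after every drug under assay conditions. Divide each donor's background-subtracted signal by the vehicle value to expose any loss.
2. Retest with short peptide diluted to match the conjugate's response, to avoid saturation.
3. If HLA-A2 declines, record "drug-sensitive, mechanism unresolved," because either defect could be responsible.
4. Apply epoxomicin (0.25 µM), MG132 (10 µM) or cathepsin S inhibitor (5 µM) 30 minutes before and throughout the pulse. With HLA-A2 and viability intact, sensitivity to both proteasome inhibitors suggests cytosolic processing. Confirm by TAP blockade.
5. Assign routes separately with and without simultaneous LPS (100 ng/ml), which can introduce proteasome dependence. Avoid overnight pretreatment, which depletes DC-SIGN.
6. Read CD107a/b after 45 minutes of coculture, before inhibition fades, and interferon-γ overnight to catch LPS enhancement.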